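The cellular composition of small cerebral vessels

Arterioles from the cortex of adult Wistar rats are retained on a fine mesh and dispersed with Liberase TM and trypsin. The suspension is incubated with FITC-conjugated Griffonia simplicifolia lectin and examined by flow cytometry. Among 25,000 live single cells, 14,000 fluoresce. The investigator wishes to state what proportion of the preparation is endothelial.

Report this 56% as "lectin-positive cells, presumptive vascular smooth muscle". Although the lectin marks mouse brain endothelium, in these rat digests it appears to label smooth muscle and spare CD31-positive endothelium. Calling it endothelial counts the wrong cells and overstates endothelium roughly twofold or more.

Because results differ among laboratories, verify the pattern by co-staining for CD31 and CD11b in separate colors. Expect distinct lectin-positive and CD31-positive populations, and count endothelium by CD31. Confirm that sorted cells bearing only the lectin are enriched for Acta2 and Myh11.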